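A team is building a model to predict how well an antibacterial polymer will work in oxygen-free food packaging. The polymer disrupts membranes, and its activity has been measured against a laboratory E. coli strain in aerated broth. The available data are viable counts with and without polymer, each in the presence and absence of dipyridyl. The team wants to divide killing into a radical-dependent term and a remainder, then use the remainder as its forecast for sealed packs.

The usual calculation assigns whatever killing survives chelation to the remainder, but this assumes that dipyridyl removes radicals and adds no injury. Consider how the counts arise.

At chelator dose d, define killing from colony-forming units (CFU):

L(d) = log10(CFU without polymer at d / CFU with polymer at d).

As a simplified accounting, write L(d) = M + R(d) + H(d). Here M is radical-independent killing, R is radical-dependent killing, and H is other harm from the combination, with H(0) = 0. The observed rescue is then:

L(0) − L(d) = R(0) − R(d) − H(d).

Equating this with R(0) assumes that both later terms vanish. A chelator-only control tests neither, because both concern polymer-treated cells. Indeed, otherwise harmless dipyridyl can amplify radical signal, DNA damage and killing with a membrane-active agent. Zero rescue could therefore mean no radical contribution, failed suppression or, theoretically, cancellation. The missing information dictates the procedure.

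1. Obtain L(d) at 0, 250 and 500 µM dipyridyl, using solvent and polymer arms from at least three independent cultures.
2. Check suppression by flow cytometry with hydroxyphenyl fluorescein in all conditions, including dye-free controls. The co-treated signal is decisive, although this imperfectly specific probe cannot supply R numerically.
3. If signal and L decline together, R(0) may be positive. If the signal reaches baseline while L persists, radicals are probably unnecessary. If the signal persists or grows, leave the split unresolved. A rising L indicates a chelator interaction.
4. Whatever the outcome, measure killing and fluorescence with and without oxygen at d = 0, which eliminates H. Use anaerobic starters and purged medium, confirming that an obligate aerobe cannot grow. Undiminished killing means reactive oxygen is dispensable, without proving that R is zero in air.

Base the forecast on that anaerobic measurement. Chelator effects vary among compounds and the reversal's frequency is unknown, so check this polymer before fitting any radical term.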